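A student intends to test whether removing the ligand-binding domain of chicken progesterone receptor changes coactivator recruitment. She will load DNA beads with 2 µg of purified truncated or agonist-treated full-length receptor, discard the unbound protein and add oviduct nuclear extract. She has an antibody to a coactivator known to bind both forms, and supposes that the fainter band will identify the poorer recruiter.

**1. Why might the fainter band mislead her?**

Too much receptor can make a good recruiter look poor. The truncated androgen receptor ARv7 recovers less coactivator from HeLa extract on naked DNA at about four times its best input, even after unbound receptor is discarded. Agonist-bound full-length androgen receptor shows no such fall up to about 2 µg. The cause is unknown. Her chicken proteins may or may not behave this way, so she should check before interpreting a single input.

**2. How should she decide how much to load?**

She should run each form at zero, one quarter, one and four times her planned amount, which means 0, 0.5, 2 and 8 µg. Every sample must go through the extract and washes, because forms that bind DNA similarly can still have different best inputs. She then blots for the known coactivator and retained receptor. If recovery is still improving at either end, she extends the range, for example down to 0.125 µg. Any decline should be reproduced with a second preparation. For each form, she picks the peak or the lowest amount on the plateau. This is a workable basis for comparison, though it has not been shown to be more accurate than matching the amounts.

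**3. How should she run and interpret the comparison?**

At those inputs, she holds everything else steady, for example with 2 µg of DNA, 1 mg of extract, a 45-minute incubation and identical washes, including agonist for the full-length form. In each of three independent pulldowns, both forms go on one gel. She detects them through a shared epitope and includes a loading control that binds the DNA beads independently of receptor. She reports absolute recovery alongside (coactivator signal − no-receptor signal) / receptor retained after the final wash. She should keep the separately chosen inputs, however unequal, and confirm any difference in cells by chromatin immunoprecipitation.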